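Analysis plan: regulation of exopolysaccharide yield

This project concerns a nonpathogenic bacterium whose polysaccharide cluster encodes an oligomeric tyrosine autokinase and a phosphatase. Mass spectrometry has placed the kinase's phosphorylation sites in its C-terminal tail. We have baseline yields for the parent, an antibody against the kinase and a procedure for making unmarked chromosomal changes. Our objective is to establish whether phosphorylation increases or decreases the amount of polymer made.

The conventional test replaces the tail tyrosines with phenylalanine and treats the product as unphosphorylated, but this can give the answer backward. Where a tyrosine hydroxyl helps join neighboring subunits, substitution can disrupt the same contact that phosphorylation does. Our primary comparisons will therefore leave the tail unchanged.

Strains. We will construct a Walker A lysine-to-alanine mutant, locating the residue by alignment, together with a phosphatase deletion and a strain carrying both changes. A kinase deletion is unsuitable because export may depend on the protein independently of catalysis.

Measurements. Polymer will be assayed per unit biomass in independent cultures and expressed relative to the parent, since colony appearance can conceal overproduction. Each strain will be blotted for kinase abundance and phosphotyrosine. Inactivation will be accepted when the kinase's phosphotyrosine signal is present in the phosphatase deletion and absent from the double mutant. The parent is a poor reference because its phosphatase may erase the signal.

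Decision rules. Higher yield without kinase activity and lower yield without phosphatase will indicate inhibition. The converse will indicate stimulation. Losses in both will suggest cycling only provisionally, as reduced protein or defective nucleotide binding could also account for them. The double mutant should resemble the inactive kinase if the phosphatase acts through this pathway.

Secondary work. Tail substitutions will then identify important residues, and will count as unphosphorylated mimics only where they reproduce the inactive kinase's phenotype. Discrepancies will prompt oligomer sizing by size-exclusion chromatography with light scattering. Phosphatase-treated wild type will be included because the kinase may become phosphorylated during expression.

Limits. We assume no direction in advance. Support for misleading substitutions is confined to one organism, with an inferred mechanism, and some systems need kinase activity for production. The design cannot distinguish the tail from other substrates.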